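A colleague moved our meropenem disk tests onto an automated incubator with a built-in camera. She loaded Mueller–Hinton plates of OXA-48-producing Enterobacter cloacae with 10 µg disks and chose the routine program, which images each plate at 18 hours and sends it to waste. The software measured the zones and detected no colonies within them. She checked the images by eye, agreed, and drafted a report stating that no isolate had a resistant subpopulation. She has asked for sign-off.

The diameters can stand, but the subpopulation results should read "undetermined". A camera cannot detect colonies that have yet to form, and with OXA-48-like producers a spotless overnight zone can contain colonies by 40 hours.

She should repeat the run with disposal switched off, holding the plates at 37 °C and imaging at 18–20 hours and again at 40. The first image supplies the susceptibility category. Discrete Enterobacter colonies inside the zone in either image make the screen positive, while a negative requires a clear final image. She should inspect the pairs herself and report the times.

Worry about meropenem degrading calls for controls that stay in the instrument equally long. A susceptible strain must keep a clear zone, or the run needs repeating. A disk of 10 µg meropenem plus 5 µg avibactam is also useful, since suppression of the colonies suggests an avibactam-sensitive enzyme.

The best duration is not established, and rare subpopulations can still be missed. Firm positives require population analysis profiling and prompt comparison of colony and parent minimum inhibitory concentrations.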